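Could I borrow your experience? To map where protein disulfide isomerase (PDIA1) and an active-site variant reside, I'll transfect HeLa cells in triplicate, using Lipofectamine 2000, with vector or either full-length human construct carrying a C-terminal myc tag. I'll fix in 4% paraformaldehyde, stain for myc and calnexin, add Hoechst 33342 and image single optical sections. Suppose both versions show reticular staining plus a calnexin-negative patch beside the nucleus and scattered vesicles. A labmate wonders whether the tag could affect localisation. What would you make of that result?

PDIA1 is a soluble ER protein, retrieved from the Golgi by a receptor that recognises its KDEL sequence. That only works when KDEL is at the extreme C-terminus, so adding myc after it blocks retrieval. Newly made protein would still look reticular, while escaping protein would give your patch, probably Golgi, and vesicles. Both constructs share the defect, so their agreement offers no reassurance.

I think your labmate is right, and this is most likely a tag artefact. Remake both with myc just before a terminal KDEL, and compare them with endogenous PDIA1 staining. I'd expect the wild-type patch and vesicles largely to disappear, and then you can judge the variant.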